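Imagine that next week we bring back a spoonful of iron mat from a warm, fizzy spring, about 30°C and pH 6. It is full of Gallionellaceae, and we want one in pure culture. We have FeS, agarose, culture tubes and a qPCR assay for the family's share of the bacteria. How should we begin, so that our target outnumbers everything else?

Set the FeS to one side, leave a shelf of plain agarose beside it, and cover both with liquid medium matched to the spring. Inoculate dilutions from 10^-4 to 10^-6, and wait fourteen days at spring temperature. At high dilution, our family dominates the shelf deposits, whereas the traditional semisolid overlay leaves it below ten percent. Why not use a flat plug? It enriches less well, probably because settled cells lack oxygen, though sulfide may be responsible instead. Even a shelf can miss the commonest lineage, so build it and then identify what you isolate.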